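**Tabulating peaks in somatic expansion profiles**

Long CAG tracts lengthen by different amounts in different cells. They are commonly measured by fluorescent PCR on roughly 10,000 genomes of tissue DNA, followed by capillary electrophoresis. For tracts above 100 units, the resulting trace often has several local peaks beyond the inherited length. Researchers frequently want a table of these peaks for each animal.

Build the table from independent PCRs, starting with three to five for every animal. Despite the abundant input, local peaks can change position and height between reactions, possibly because far fewer templates amplify than are added. Neither a single trace nor repeated injections can expose this. Documentation of the effect is sparse, so judge its size from your replicates.

Fit Gaussians to each area-normalized trace and match them across reactions. State each peak's mean position and height, their standard deviations, and how often it appeared. If few peaks reproduce, give the averaged distribution and expanded fraction instead.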